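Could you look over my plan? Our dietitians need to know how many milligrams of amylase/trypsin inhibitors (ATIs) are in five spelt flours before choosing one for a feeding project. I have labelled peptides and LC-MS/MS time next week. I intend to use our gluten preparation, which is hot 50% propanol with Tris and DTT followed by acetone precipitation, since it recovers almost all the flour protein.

Make ammonium bicarbonate your main extractant. ATIs are salt-soluble and form only a few percent of flour protein, so an excellent bulk yield can hide their loss. In wheat, expect your preparation to give lower totals, particularly for 0.19, 0.53 and WASI, with no compensating gain in CM types.

1. Extract 50 mg flour twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature.
2. Vacuum-dry the pooled supernatants, redissolve in equal volumes of Tris (pH 8.5) and 1-propanol, and add your labelled peptides.
3. Reduce, alkylate, dry and digest overnight with trypsin.
4. Verify peptide specificity manually. With absolute calibration, obtain 0.19 by subtracting moles of a 0.53-specific peptide from moles of shared peptides.
5. Calculate mg/g as nanomoles in the whole extract times kDa, divided by milligrams of flour.

Results differ between laboratories, and spelt needs its own check. Put two flours through both preparations in replicate and compare each ATI before advising the dietitians. Even bicarbonate may leave some behind.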